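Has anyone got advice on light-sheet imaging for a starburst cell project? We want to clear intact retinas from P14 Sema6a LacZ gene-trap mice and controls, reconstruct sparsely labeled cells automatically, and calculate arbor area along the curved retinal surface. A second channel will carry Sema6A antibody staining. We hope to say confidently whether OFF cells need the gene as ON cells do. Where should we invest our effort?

**Accepted answer:** Most people would start by reconstructing more cells to tighten the error bars. That gives you a more precise description of the trap, in which OFF arbors look normal. Remove the gene through the germline and they are smaller by nearly half at P14. Both alleles disturb ON cells, so an obvious ON phenotype offers no reassurance. Incomplete inactivation by the trap is the favored explanation, though it hasn't been proved.

Invest in the mice. Cross a floxed male with a Sox2-Cre female, do five C57BL/6 backcrosses and intercross the carriers. Establish that homozygotes lack the protein with a western blot that includes a positive control and a validated antibody or tag. Process them with trap homozygotes and wild types of the same age and background, labeled identically.

Be careful with that second channel, because antibodies can leave Sema6A-expressing OFF cells dark. Extend your soma masks to the dendrite-facing edge, and cross-check a developmental series using tagged Sema6A or single-cell transcriptomes. Then make your OFF-cell call from the deletion reconstructions.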